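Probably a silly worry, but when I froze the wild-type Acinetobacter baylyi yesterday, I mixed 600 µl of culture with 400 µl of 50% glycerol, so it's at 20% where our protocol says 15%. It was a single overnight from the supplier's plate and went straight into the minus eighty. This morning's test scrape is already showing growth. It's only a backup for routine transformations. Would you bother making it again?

No, I'd keep it. Your 20% glycerol is well within the usual 15 to 25% range for bacterial stocks, and the test scrape shows the cells survived freezing. It won't affect transformations either, since A. baylyi becomes naturally competent as you grow it up afresh.

Just note 20% on the tube or in the stock list. When you need it, scrape a little from the frozen surface and put the tube back before it thaws.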